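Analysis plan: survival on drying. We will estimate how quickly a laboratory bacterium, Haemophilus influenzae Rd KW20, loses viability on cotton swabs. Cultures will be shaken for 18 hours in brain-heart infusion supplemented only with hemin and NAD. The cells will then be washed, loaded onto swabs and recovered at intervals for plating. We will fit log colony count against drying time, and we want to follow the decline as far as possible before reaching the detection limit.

The measurable decline depends on how many cells are alive at 18 hours. Broth started at pH 9.0 supplies about four times as many as broth at pH 7.5, adding roughly 0.6 log of range. Neutralization of acidic waste is a likelier explanation than delayed or extended growth.

Survival will be calculated as log10(count at each time / count at loading). The denominator will come from plating, since turbidity includes dead cells. We will adjust the broth to pH 9.0 with NaOH, then supplement it immediately before inoculation.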